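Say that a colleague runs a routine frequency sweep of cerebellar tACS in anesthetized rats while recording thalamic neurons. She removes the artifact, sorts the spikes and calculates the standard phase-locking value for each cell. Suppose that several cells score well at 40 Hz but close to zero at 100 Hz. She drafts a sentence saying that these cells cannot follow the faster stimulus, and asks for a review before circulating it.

Those scores do not support her sentence. Around 100 Hz, thalamic cells in this preparation often lock to two opposite phases, and equal peaks cancel in the standard score, |mean(exp(iθ))|.

She should plot each cell's N spike phases θ at every frequency and also calculate |mean(exp(2iθ))|, which folds opposite peaks together. A serviceable test is whether the larger score exceeds 4.2/√N. If the doubled score wins and passes, and waveforms and residual artifact look clean across phases, the cell is entrained. She should write "no detected entrainment" only where both scores fail.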